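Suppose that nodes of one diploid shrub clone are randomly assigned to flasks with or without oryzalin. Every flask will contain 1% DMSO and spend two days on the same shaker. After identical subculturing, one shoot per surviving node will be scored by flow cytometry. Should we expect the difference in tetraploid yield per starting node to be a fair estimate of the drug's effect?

Comparisons of presence with absence can mislead, because introducing an agent may have consequences unrelated to its activity. A polarity protein expressed in fly larvae, for instance, slightly shifts distant cells even when it cannot signal, and nobody knows why. In shrub cultures, shaking with solvent can yield occasional polyploids, which may be wrongly credited to an antimitotic.

For that to happen, however, the handling or screening must differ between groups. Here both receive the same solvent, agitation and ploidy test, so background doubling is already counted on both sides.

Expect a fair estimate, subject to sampling error. Run the experiment as planned, subtract the drug-free yield from the treated yield, and report the difference with its confidence interval.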